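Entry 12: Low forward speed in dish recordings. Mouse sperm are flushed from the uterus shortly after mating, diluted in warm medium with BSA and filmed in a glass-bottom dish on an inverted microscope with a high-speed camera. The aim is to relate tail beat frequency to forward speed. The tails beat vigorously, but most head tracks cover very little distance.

Suspect heads stuck to the dish. Expect roughly three quarters of fresh ejaculated mouse sperm to adhere to glass despite BSA, which suffices for epididymal sperm. Deleting those tracks leaves a possibly unrepresentative minority, so change the surface.

Try drying a thin film of 0.5–1% agarose onto the glass, then rehydrating it with medium at 37°C. This coating needs validation. Divide a fresh ejaculated sample between coated and bare dishes, and count fixed heads with beating tails. Aim for about 10% attachment or less with undiminished beating. Measure unattached tracks and report the attached fraction.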